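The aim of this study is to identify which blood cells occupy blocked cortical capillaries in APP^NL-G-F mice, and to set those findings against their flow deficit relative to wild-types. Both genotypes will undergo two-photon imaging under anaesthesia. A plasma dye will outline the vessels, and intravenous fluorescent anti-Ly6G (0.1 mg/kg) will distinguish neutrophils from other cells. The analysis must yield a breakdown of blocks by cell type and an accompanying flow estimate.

The deficit will be calculated from recordings preceding anti-Ly6G, because this dose increases cerebral flow in anaesthetised APP^NL-G-F mice, without a detected wild-type increase, and can therefore conceal part of the difference. Since findings vary among laboratories, we will compare baseline-to-end flow changes in model mice receiving antibody or equal-volume vehicle. A greater increase with antibody will indicate interference. An effect on block numbers is not established, and neutrophils still lodged afterwards cannot reveal how many were there originally. We will therefore report the cell breakdown as "after anti-Ly6G", alongside the pre-injection deficit.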